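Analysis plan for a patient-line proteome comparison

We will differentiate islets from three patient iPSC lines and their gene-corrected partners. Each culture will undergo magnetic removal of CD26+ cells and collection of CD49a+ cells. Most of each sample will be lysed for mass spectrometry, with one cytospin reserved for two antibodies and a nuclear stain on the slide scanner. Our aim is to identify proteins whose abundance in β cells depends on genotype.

Low-density cytospins will be stained for C-peptide and somatostatin. This sort can co-purify δ cells, which an SLC18A1 co-stain would not identify, and unequal carryover could imitate a genotype effect. Because carryover is not seen everywhere, we will measure it in every sample.

Among several hundred nuclei, the C-peptide-only proportion will estimate β purity and the somatostatin-only proportion will estimate δ content. We will compare δ content within each isogenic pair and include it as a covariate if replication permits. Leading proteins will be co-stained with both hormones before assignment to β cells.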